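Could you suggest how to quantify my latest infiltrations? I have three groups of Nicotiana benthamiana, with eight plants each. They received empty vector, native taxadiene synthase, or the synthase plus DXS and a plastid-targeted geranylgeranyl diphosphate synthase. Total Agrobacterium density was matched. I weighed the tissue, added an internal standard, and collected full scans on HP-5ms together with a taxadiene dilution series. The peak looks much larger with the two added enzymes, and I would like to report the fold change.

Most people would start by integrating m/z 272 and 122 at taxadiene's retention time and normalizing to the internal standard. For your experiment, that is the right approach.

It becomes misleading in this species when HMG-CoA reductase is overexpressed, particularly in its truncated form. That enzyme raises a host compound that elutes just before taxadiene and shares m/z 272, 257, 122 and 107. Recognizing it takes a reductase-only control and a look at ions 218, 203, 175 and 147. None of your constructs contains the reductase. Both added enzymes supply precursor in the plastid, where your synthase works, so that concern gives you no reason to repeat the experiment or redevelop the separation.

1. Confirm identity as you normally would, by matching retention time and full spectrum to your standard. Check that the empty-vector extracts have no taxadiene peak.
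2. Integrate m/z 122 for quantification and use 272 as the qualifier. Apply the same baseline rules to every run.
3. Divide each taxadiene area by the internal standard area from the same injection.
4. Convert those ratios to amounts with your dilution series, processed in the same way. Dilute and rerun any extract above the linear range, since saturation would understate the increase.
5. Divide each amount by the mass of tissue extracted, using fresh or dry weight consistently.
6. Treat each plant as one replicate. Divide the mean yield with the added enzymes by the mean yield with the synthase alone, and give a confidence interval for that ratio. Show the individual plant values too.

An increase of up to roughly tenfold would be plausible for this combination, although your conditions will determine the size. Because you added the two enzymes together, report their joint effect without assigning a share to either one.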